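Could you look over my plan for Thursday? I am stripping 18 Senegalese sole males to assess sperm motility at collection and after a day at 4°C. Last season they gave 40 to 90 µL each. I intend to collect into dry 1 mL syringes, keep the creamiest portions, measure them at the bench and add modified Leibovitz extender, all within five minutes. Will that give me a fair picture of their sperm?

Move the extender into the syringe before you touch the fish. Even creamy sole milt almost always carries urine, which appears to activate sperm early by shifting osmolality and pH. Five undiluted minutes will cost both motility and storage life, and choosing portions by appearance throws away usable cells.

For your yields, preload 160 µL, four times the lowest expected volume. Bring it right to the tip and note the reading. Massage the testes gently, press along the ducts towards the pore, and draw every drop straight into the extender, urine included. Mix gently.

Measure afterwards by subtracting the preload, then top up to four parts extender per part milt. A reading of 230 µL would mean 70 µL of milt, needing another 120 µL of extender. Hold the tubes over ice, then refrigerate.

At each time point, activate 1 µL in about 20 µL of seawater and read at 30 seconds, in triplicate. Expect a decline within six hours regardless. Since many samples may reach zero, report the proportion still motile and the motility among those.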